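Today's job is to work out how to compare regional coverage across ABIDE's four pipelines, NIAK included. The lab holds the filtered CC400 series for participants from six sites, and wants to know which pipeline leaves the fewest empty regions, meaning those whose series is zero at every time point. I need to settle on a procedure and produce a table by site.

I'd be comparing files that others prepared, taking their common label on trust. That can mislead when a labelled step is missing from one set and also influences the measurement. It does so for connectivity in this very release, since NIAK's "filtered" series equal its unfiltered ones, while the others are band-passed, and filtering changes correlations.

The mismatch will be in my files too. But could it move a region in or out of my count? A series of zeros is still zeros after filtering, and a real, fluctuating signal keeps its in-band part. An empty region is empty either way.

So the files we hold will do. I'll take participants present in all four pipelines, count the all-zero regions for each against the full atlas list, and tabulate the paired differences by site.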